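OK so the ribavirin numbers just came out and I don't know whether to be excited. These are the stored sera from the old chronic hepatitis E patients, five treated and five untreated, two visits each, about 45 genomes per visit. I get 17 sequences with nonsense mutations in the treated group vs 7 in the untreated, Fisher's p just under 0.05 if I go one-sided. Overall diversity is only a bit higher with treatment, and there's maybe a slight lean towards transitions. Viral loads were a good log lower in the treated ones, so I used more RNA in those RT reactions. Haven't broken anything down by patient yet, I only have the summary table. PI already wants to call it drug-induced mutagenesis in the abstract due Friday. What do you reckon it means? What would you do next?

It's suggestive, but it doesn't yet show mutagenesis. Two-sided, your p would miss 0.05, and Fisher's treats sequences as independent when you really have five patients per group.

1. Split the stops by patient, visit and position today. One patient or one repeated variant could explain the excess. Stop-bearing genomes can persist, probably helped by intact ones, so at your depth repeats within a patient usually reflect one mutation.
2. Count repeated stops once per patient across both visits, divide by the stop-creating opportunities in all their genomes, and compare patients by permutation test. Report uncollapsed counts too, and handle possible hotspots, such as stops shared between patients, separately.
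3. Look specifically for excess C-to-U and G-to-A changes, ribavirin's signature, ideally against pretreatment visits.
4. Repeat a subset with matched RNA input and copy numbers, plus a control transcript, because different RT conditions are confounded with treatment.

For Friday, I'd write "sequences with nonsense mutations were more numerous in treated patients (17 versus 7), a preliminary observation compatible with mutagenesis", provided several patients contribute and the excess survives step 2.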